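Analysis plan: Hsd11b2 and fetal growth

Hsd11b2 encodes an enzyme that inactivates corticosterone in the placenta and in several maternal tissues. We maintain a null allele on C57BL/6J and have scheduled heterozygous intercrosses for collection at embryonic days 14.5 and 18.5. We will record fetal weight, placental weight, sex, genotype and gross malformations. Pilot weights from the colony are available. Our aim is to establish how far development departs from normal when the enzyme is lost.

Altered corticosterone exposure could reach every fetus in a carrier dam, and a littermate comparison would subtract that effect away. We will therefore run wild-type × wild-type matings alongside the intercrosses for both ages, using colony breeders matched for age and parity. Pilot between-litter variance will set the number of dams, since dams are the replicates between crosses.

Intercross nulls, heterozygotes and wild types will form three groups. Offspring of wild-type parents will form a fourth, never pooled with the others. For each age, we will model cross, genotype, sex and litter size, with a random litter effect, and estimate three contrasts:

1. Null minus wild-type littermate measures the fetal genotype effect.
2. Wild-type littermate minus the fourth group measures the shared effect.
3. Their sum measures the total departure from normal.

Malformations will be scored blind and plotted against weight. A shared effect is not established for our line. If the second contrast lies tightly around zero, littermates will suffice for that outcome. Otherwise, we will review mating times and litter sizes and present both baselines.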